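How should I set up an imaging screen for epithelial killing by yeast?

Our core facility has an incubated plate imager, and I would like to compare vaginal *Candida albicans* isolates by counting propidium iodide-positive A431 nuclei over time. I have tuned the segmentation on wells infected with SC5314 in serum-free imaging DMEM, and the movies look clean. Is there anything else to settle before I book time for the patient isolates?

Settle the medium first. Your imager counts cells with damaged membranes, and that damage depends on hyphae and the candidalysin they secrete. In serum-free DMEM, most vaginal isolates stall as yeasts or short germ tubes. SC5314 is exceptionally filamentous, so good movies with it say little about whether the others will give you anything to count.

Starve the confluent monolayers of serum overnight in RPMI-1640. Replace that with serum-free, phenol red-free RPMI containing your dye, and suspend the yeasts in the same medium. Start with one yeast per 100 epithelial cells and image for 24 hours at 37°C in 5% CO₂. Leave serum out, since it drives even weakly filamenting isolates into hyphal clumps.

Subtract the uninfected count from every well, then express each isolate as a percentage of the corrected SC5314 count on that plate.

This dose and timing come from LDH assays, so verify them on your instrument with a few isolates. Look for hyphae in brightfield, intact uninfected monolayers, and dead-cell counts that repeatedly exceed background.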